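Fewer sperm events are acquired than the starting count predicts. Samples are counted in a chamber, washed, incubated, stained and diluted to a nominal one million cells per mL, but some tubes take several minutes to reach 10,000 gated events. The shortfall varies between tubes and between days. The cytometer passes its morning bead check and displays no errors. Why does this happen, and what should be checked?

The likeliest cause is sperm loss during washing, which makes any dilution based on the starting count too weak. Sperm pellets are loose, and motile cells swim back out, so recovery varies with handling. Remove supernatants promptly, leave a consistent volume above the pellet, and recount before the final dilution. If the supernatant contains many sperm, spin longer or slightly harder, checking that viability holds.

Sticking and clumping come next. Sperm adhere to plastic in protein-free medium and often agglutinate under capacitating conditions. Use polypropylene tubes, minimize transfers, and include 0.1% polyvinyl alcohol to reduce adhesion. BSA also works if the assay allows it, but can promote agglutination. Incubating at a lower concentration can reduce agglutination. Cells also settle while waiting, so mix each tube gently just before acquisition.

The quickest check is to take a slow tube, mix it, and count it in the chamber, looking for clumps. If the count is low, count after each step of the next preparation to locate the loss. If it is correct, compare total and gated events. Plenty of total events with few in the gate suggests aggregates or a misplaced gate, while few of either suggests an excessive threshold, poor sample delivery or large clumps, each counted as one event. A DNA stain such as Hoechst 33342 or SYBR-14 helps identify sperm when resetting the gate and threshold.

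If you find head-to-head clumps, compare percent live with total motility. Motile sperm agglutinate preferentially, so gating or filtering out clumps enriches for dead cells. If viability reads well below motility, use a fixable viability dye, fix, then disperse with 1% Triton X-100 followed by Accumax. Both damage live membranes, so the order matters. Recheck against motility to confirm this works in your species.

At one million per mL, expect about 200 events per second at 12 µL per minute, or 10,000 in under a minute. Morning beads do not exclude a later partial blockage, so look for gaps or a falling rate on a time plot, and clean the probe and check the tube seal if you see them. Counting beads help settle it, since poor delivery slows both beads and sperm. If losses remain unavoidable, resuspend in a smaller volume, keeping cell and dye concentrations consistent between tubes.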